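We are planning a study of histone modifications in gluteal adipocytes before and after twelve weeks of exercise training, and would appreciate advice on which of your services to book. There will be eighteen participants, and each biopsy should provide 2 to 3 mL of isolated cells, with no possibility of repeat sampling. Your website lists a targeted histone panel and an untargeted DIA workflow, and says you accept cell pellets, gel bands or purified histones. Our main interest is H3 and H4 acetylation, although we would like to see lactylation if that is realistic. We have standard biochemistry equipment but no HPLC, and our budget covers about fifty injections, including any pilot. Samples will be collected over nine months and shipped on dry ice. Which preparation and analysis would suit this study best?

I would book the targeted histone panel and submit gel bands from acid extracts. Targeted analysis suits H3 and H4 acetylation in small samples, and the gel removes residual lipid and many other proteins without HPLC. Expect only micrograms of histone per biopsy.

Extract fresh cells directly in acid, since isolating adipocyte nuclei first can give low, variable yields. Drain the cells, add 0.33 M sulfuric acid (try one cell volume) and Dounce for five strokes at room temperature. The acid should also stop deacetylases. Spin at 250 g for 10 minutes, remove the oil, resuspend the pellet in its supernatant and rotate for two hours at 4 °C. Clear cold at 100,000 g for an hour, precipitate the supernatant with 25% TCA, and store the acetone-washed pellets at −80 °C. Once collection ends, run each participant's pair together on a 15% gel and excise the 10 to 20 kDa region.

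Allocate 36 injections to the study, six to a pilot on spare adipose tissue, five to pooled controls and three to reruns. Complete the pilot before the first biopsy. Confirm recovery at your scale, and with a slower spin if you lack an ultracentrifuge, by blotting equal cell equivalents of cells and extract for H3. If the pilot extracts are clean and plentiful, you can submit extracts directly.

Treat lactylation as exploratory, since it is scarce and often needs enrichment from more material. Include DIA in the pilot, and switch only if it identifies lactylation convincingly while matching the panel's acetylation precision.

Finally, take the second biopsy a fixed 48 to 72 hours after the last session, to limit acute exercise effects.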